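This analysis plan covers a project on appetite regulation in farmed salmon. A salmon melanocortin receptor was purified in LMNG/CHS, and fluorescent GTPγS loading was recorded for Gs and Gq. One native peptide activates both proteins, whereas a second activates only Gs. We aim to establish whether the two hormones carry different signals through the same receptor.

No hormone will be classified as selective from micelle measurements alone. A solubilized receptor can fail with one ligand and one partner while otherwise behaving normally, and additional replicates would simply reproduce that failure. Support for this concern is sparse and comes from mammalian work, so we will test its relevance directly.

First, we will find the temperature at which half of radioligand binding remains after 30 minutes and assay well beneath it.

The primary endpoint will be Gq activation by the second peptide after the same receptor stock is moved into lipid, initially 12% bicelles containing DMPC and CHAPSO at 2.8:1. Both G proteins will receive buffer or each saturating peptide in both environments. Each environment supplies its own buffer baseline for Dunnett's test.

Cellular IP1 and cAMP assays with intact receptor will follow. Recovery of Gq activation in bicelles will be recorded as dependence on the receptor's surroundings. Continued absence in bicelles and cells, with the first peptide still effective, will support a difference between the hormones.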